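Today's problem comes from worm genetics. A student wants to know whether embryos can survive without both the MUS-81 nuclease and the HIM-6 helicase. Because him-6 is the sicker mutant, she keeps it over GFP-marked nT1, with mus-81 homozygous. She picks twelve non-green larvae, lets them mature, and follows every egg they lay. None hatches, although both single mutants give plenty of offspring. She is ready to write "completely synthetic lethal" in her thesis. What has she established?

She has established that nothing hatched from homozygotes taken from that stock. You might object that her non-green worms have lost nT1. They have, yet the parental balancer can still affect apparent viability, for reasons nobody knows. Another hundred mothers would not help, because they would all share that history.

She should balance the other locus, building mus-81/hT2; him-6 with GFP-marked hT2. She then picks non-green L4s from green mothers and divides hatched eggs by eggs laid, using only this first homozygous generation. By this route, she should expect roughly one egg in six to hatch. Multiplying the single-mutant viabilities predicts a little over one in three, so the interaction is real but partial.

Direct evidence comparing the balancers is thin, and genetic background could contribute. She can check for herself by propagating the doubles without a balancer, genotyping the survivors, and repeating with a second allele. Some zeros do hold up, as with slx-4; him-6. But before you attribute a zero to the genotype, confirm it through a different balancer.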